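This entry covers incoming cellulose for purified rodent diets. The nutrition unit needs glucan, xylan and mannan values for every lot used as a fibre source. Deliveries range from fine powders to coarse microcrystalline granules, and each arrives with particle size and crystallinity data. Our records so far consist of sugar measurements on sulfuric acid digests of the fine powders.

1. Flag coarse or agglomerated lots regardless of crystallinity. The customary one-hour swell can leave them partly undissolved, which understates glucan.
2. Ball-mill flagged material to break up the granules, then dry it so that moisture does not count as sample.
3. Accurately weigh three portions near 5 mg. Work 50 µL of 72% (w/w) sulfuric acid into each, since dry pockets escape attack.
4. **Allow four hours at room temperature.** Resistant lots should yield much more glucose without appreciable loss of xylose or mannose. Warmer swelling needs separate validation.
5. Add 1.45 mL of water carefully and autoclave at 121 °C for one hour. Include sugar standards to measure degradation.
6. Centrifuge before analysis, because residue is easy to overlook.
7. Total the recovery-corrected anhydro sugars against dry mass, since normalising hides incomplete digestion. Record any deficit, which can remain at several percent, and check lignin and extractives.
8. For each new product, also run a one-hour swell and an easily digested control, because the four-hour setting rests on little evidence. Extra glucose with stable minor sugars supports it, while declining xylose indicates damage.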